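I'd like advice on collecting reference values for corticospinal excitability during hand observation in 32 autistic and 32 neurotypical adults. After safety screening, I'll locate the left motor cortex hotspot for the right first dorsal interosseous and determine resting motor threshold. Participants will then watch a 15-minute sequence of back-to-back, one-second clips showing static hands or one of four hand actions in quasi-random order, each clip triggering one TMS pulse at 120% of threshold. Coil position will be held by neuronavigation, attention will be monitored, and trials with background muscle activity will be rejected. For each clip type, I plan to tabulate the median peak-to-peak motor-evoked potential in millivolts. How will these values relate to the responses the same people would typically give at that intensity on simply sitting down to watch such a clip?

Let's write out the timing first. One pulse per one-second clip for 15 minutes gives us about 900 pulses at 1 Hz, all delivered to one spot at 120% of threshold. Single-pulse measurement assumes that the cortex recovers between probes, which is why pulses are usually several seconds apart. Our schedule is essentially a standard low-frequency repetitive TMS protocol for reducing motor cortex excitability.

How much could that matter? Closely spaced pulses can reduce responses almost immediately, and a longer-lasting depression can build over hundreds of pulses. As a rough estimate, we could lose a few tens of percent of amplitude, with wide variation and some people showing no change or facilitation. That is comparable to or larger than typical action-observation effects. Most trials come after minutes of stimulation, so the median won't protect us, and neither will neuronavigation or rejecting background activity.

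We might hope that the effect cancels. Quasi-random ordering spreads the drift across clip types, which helps relative comparisons, but it cannot restore absolute millivolt values. Nor can we assume that it cancels between groups, because autistic and neurotypical adults may differ in their plasticity response. A group difference could then reflect susceptibility to the pulse train.

We should therefore expect the tabulated values to run lower, on average, than the same people's responses on simply sitting down to watch, especially in the later trials. They would describe a cortex undergoing 1 Hz stimulation, and no single correction factor would recover the reference values. We should instead jitter pulses roughly 6 to 10 seconds apart, leaving most clips unstimulated, and collect about 25 to 30 trials per clip type in short blocks. Resting responses before and after will let us check stability. If the present schedule is retained, it needs safety and ethics review as repetitive TMS.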